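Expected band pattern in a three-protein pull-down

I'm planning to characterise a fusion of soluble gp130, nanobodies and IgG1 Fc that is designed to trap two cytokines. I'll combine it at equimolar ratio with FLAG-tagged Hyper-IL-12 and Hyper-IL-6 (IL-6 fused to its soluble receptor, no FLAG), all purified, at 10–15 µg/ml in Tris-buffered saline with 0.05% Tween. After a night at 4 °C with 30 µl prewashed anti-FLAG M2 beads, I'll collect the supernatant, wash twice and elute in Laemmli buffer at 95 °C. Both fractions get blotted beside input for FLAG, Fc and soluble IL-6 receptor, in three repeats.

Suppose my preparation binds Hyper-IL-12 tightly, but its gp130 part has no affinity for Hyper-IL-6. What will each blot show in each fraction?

Let's follow the links. The beads hold FLAG-tagged Hyper-IL-12, which holds the fusion. Provided the nanobodies don't themselves recognise Hyper-IL-6, nothing attaches that third protein.

Could Hyper-IL-6 or the fusion stick directly to the beads? To mimic a complex, a sizeable share would have to survive both washes. These are dilute, soluble proteins in Tween, and M2 is an anti-tag antibody with no protein A-like affinity for Fc, so we expect traces at most. Liquid carryover is also small: if each wash dilutes it roughly twentyfold, well under 1% remains. A tube without Hyper-IL-12 would show this background.

Boiling also releases M2 chains near 50 and 25 kDa under reducing conditions. An anti-mouse secondary may detect them, but we can distinguish them from our larger proteins by size.

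So all three blots will be positive in the input. FLAG will be strong in the bound fraction and depleted from the supernatant. Fc will also be clearly bound, with some left in the supernatant if capture is incomplete. Soluble IL-6 receptor will stay in the supernatant at about input level, with the bound lane blank or very faint. That pattern shows a two-protein complex that excludes Hyper-IL-6.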